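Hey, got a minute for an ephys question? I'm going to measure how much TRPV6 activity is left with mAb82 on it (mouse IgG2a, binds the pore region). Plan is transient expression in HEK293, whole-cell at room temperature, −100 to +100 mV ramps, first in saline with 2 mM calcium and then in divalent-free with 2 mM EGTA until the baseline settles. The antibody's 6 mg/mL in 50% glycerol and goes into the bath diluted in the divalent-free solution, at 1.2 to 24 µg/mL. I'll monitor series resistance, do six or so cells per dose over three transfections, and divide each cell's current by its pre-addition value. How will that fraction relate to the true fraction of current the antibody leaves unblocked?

Let's write the measured current as TRPV6 plus background. Dividing by the pre-addition value works for a conventional channel blocker because the target dominates the current, the baseline holds while binding finishes, and the vehicle does little. We can check each property here.

Removing divalents increases leak and can reveal endogenous TRPM7, but it also gives overexpressed TRPV6 a large sodium current, typically in the nanoampere range. If background were roughly 5 to 10% of the inward total, a true remaining fraction of 0.50 would read about 0.53 to 0.55. It would matter much more in a weakly expressing or leaky cell, which we can recognise because the ramp loses TRPV6's strong inward rectification.

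Next comes timing. TRPV6 inactivates when calcium enters, but our divalent-free solution removes that drive, and we wait for a settled baseline. Antibodies bind more slowly than typical small blockers at their working concentrations. We have about 8 to 160 nM, so we should allow minutes, and longest at the lowest dose. Reading early would overstate what remains.

Could the addition itself mimic block? The top dose is a 1:250 dilution, giving 0.2% glycerol, or about 27 mM. That raises osmolarity by roughly 9%, but glycerol permeates cells, and TRPV6 isn't primarily gated by volume. The ionic composition barely changes, EGTA handles trace calcium, and 24 µg/mL is very little protein. These are unlikely to cause substantial inhibition, and a glycerol-matched IgG2a at the top dose would measure any small contribution.

We should therefore get a fraction close to the true unblocked fraction under these recording conditions, perhaps slightly high because of background current. We should take it from the inward current, around −80 mV, once the antibody response has levelled off.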